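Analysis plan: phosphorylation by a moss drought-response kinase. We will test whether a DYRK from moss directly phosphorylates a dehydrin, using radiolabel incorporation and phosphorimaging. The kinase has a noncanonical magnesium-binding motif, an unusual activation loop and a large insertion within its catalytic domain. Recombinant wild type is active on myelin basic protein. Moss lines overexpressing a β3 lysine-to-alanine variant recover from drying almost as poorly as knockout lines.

The customary first choice of negative control would be the lysine variant, especially given its phenotype. However, a divergent DYRK can retain roughly half its activity after this substitution and still be strongly dominant negative. Far less active variants may leave cells unaffected, since interference can also depend on expression and partner binding. Evidence for such residual activity is narrow, so we will measure it in our enzyme.

We will prepare the lysine variant, an activation-loop tyrosine-to-phenylalanine variant, substitutions at the unusual loop residues and a catalytic-aspartate variant. A wild-type time course will establish linear conditions. All proteins will then be assayed together in equal amounts on myelin basic protein, beside a mock purification, with enough replicates to resolve a twofold difference.

From one unsaturated exposure, percentage activity will be computed as 100 × (variant − mock)/(wild type − mock) and plotted on a shared linear axis. The control will be a soluble, stable variant near background, confirmed on the dehydrin. Plant phenotypes will be reported beside activity and expression but will not determine that choice.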